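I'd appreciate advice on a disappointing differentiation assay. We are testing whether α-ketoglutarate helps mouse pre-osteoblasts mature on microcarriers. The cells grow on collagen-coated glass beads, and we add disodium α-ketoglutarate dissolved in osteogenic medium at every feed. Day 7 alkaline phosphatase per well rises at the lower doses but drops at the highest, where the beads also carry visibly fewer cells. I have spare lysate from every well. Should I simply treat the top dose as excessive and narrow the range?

Most people would first normalize the enzyme activity to cell number and repeat the titration, and that is the right move here.

A fall in alkaline phosphatase needs a different explanation when α-ketoglutarate comes from polyester particles. Cells engulf those particles, and hydrolysis releases an equal amount of diol. With 1,10-decanediol, the formulation can suppress differentiation, making a change to 1,8-octanediol worthwhile. You supply a dissolved salt to cells on glass, so no diol is released and there is no polymer to redesign.

1. Measure DNA or total protein in the spare lysates, and divide each well's activity by that value. DNA is preferable because the collagen coating can contribute protein. If the drop disappears, it mainly reflects fewer cells.
2. Check the pH and osmolality of the highest-dose medium after it equilibrates in the incubator. Each mole of your salt brings two moles of sodium.
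3. Set up a twofold dilution series spanning the doses that helped and extending to the one that failed. Keep bead area, seeding density and feeding schedule constant.
4. Include osteogenic medium alone and a sodium chloride control matched to the top dose's osmolality. This separates a general salt effect from an effect of the metabolite.
5. Measure viability, DNA and alkaline phosphatase on day 7, keeping the enzyme reaction within its linear range.
6. Carry parallel cultures to about three weeks and stain for mineral. Include cell-free beads in the same medium to reveal background staining or precipitation.
7. Repeat with independently prepared cultures, treating each preparation as one replicate.

Choose the lowest dose that reliably gives close to the best normalized activity and mineralization without reducing viability. If the top dose again costs you cells, drop it and carry on with the same salt and beads.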